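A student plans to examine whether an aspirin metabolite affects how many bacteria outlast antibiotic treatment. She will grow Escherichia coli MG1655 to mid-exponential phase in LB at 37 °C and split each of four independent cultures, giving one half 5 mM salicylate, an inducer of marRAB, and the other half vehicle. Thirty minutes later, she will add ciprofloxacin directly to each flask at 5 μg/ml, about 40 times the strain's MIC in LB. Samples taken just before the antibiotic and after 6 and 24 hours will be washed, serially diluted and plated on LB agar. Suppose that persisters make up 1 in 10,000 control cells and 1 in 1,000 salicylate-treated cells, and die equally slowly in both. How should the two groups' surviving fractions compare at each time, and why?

Consider an ordinary growing cell in the salicylate flask. Within minutes, salicylate relieves repression by MarR, and over the half hour the cell increases efflux and begins reducing its porin supply. Salicylate is still present when ciprofloxacin arrives, so this protection continues. If it brought the cell close to resistance, non-persisters could survive and inflate the count. However, mar induction typically raises the fluoroquinolone MIC by roughly two- to fourfold, leaving the cell facing at least about ten times its new MIC. Gyrase is still trapped on its DNA within minutes, and lethal damage follows. Early killing may be somewhat slower, but the susceptible majority would have to lose less than about three to four logs in six hours to distort the comparison. That is unlikely at this dose, where most killing happens in the first couple of hours.

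A persister, meanwhile, sits in drug that remains active through 24 hours. If it resumes growth, it becomes vulnerable, which contributes to the slow decline that you have specified is equal in both groups. It can only multiply after washing and plating, so drug carryover could hide it, particularly in the less diluted control samples. But each wash removes roughly 95% or more of the medium, and dilution and diffusion into the agar lower the remainder well below the MIC. Survivors from both flasks then repair their DNA and form colonies under the same conditions.

The salicylate group should therefore have about ten times the control's surviving fraction at both 6 and 24 hours. Before the antibiotic, both fractions are one by definition. At six hours they should be near, or somewhat below, 1 in 1,000 and 1 in 10,000. By 24 hours both will have fallen further by the same factor, giving parallel tails about one log apart, because salicylate has enlarged the persister pool without changing how fast it dies.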